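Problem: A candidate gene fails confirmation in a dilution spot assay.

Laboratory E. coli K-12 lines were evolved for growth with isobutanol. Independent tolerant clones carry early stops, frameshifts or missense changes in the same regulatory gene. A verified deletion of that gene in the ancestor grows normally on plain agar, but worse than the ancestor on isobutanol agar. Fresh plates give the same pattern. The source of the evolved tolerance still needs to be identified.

The natural first move is to drop the candidate and work through the other variants. Hold off, because the evolved alleles have not yet been tested. Stops and frameshifts may leave residual or altered activity, so they can improve growth where removing the gene impairs it.

**Remedy:** Introduce several observed changes individually into the ancestral chromosome, including one missense and one apparent null. Copy each nucleotide change exactly, keep the surrounding coding and regulatory sequence, and match any marker in the control. Spot tenfold dilutions beside the ancestor, corresponding evolved clones and deletion, on the exact selection medium and without isobutanol. Do not substitute ethanol or a stress reporter, on which the deletion and evolved alleles might agree despite their difference here.

**Interpretation:** A rebuilt allele that grows like its evolved clone is sufficient, however sensitive the deletion is. If it falls short, map the other contributors, for example by transduction. Evidence for this kind of reversal is limited and its frequency is unknown, so let the reconstructions decide whether it explains your plates.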